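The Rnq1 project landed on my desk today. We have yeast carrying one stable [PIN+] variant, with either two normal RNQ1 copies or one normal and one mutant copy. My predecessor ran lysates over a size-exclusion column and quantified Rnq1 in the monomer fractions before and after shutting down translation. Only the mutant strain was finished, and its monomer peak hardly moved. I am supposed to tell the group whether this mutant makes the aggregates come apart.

I am tempted to say no, but what would that peak have done without the mutant? Stopping translation does not stop aggregate ends from capturing monomer. If capture dominates in this variant, the normal peak will shrink, and an unchanged peak could mean enough extra release to cancel the loss. I need the wild-type baseline before I can interpret anything.

The evidence for this reasoning is narrow, coming from one Sup35 mutant and a kinetic model. I must establish both the baseline and the disaggregase control for Rnq1 myself.

First, I will verify matched total expression and run a wild-type pilot of around 100 minutes, adjusting the time as needed. If this variant shows no decline, I cannot claim that a flat peak hides one.

Next, I will sample at least five log-phase cultures of each strain. Each will be split between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride to inhibit Hsp104, then sampled again. I will measure total Rnq1 in boiled aliquots to watch for degradation. I will also confirm that my column fractions contain only monomer, since polymers may shrink during treatment.

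For every culture and treatment, I will calculate R = monomer after / monomer before. My decision needs two statistically supported differences. In cycloheximide alone, the mutant's R must be higher than wild type's, and it does not have to exceed 1. With guanidine, the mutant's R must drop so that the decline returns. A protein that simply could not incorporate should stay soluble either way. Wild type with guanidine will show me what the inhibitor does generally.

On semi-denaturing agarose gels, I will look for smaller polymers after cycloheximide and larger ones when guanidine is included. I will not demand curing, and I will raise the mutant-to-wild-type ratio before accepting a negative. If both comparisons hold, I can report indirect evidence of enhanced resolubilization, without claiming a rate or net clearance.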